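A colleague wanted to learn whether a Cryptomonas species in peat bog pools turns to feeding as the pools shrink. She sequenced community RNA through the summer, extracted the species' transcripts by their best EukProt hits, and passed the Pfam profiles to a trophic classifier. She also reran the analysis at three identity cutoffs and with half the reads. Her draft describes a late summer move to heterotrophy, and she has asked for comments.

Repeat the binning with a second database before claiming this shift. A bin holds only transcripts resembling its reference, so genes missing from the reference look unexpressed, which can create or erase a switch. Every rerun in the draft inherited the same gaps.

PhyloDB would serve, provided it covers this species or is extended with a suitable transcriptome. Note any source transcriptomes shared with EukProt, since these make agreement less informative. Search the same proteins with identical settings, rebuild the profiles, and keep the features, training scaler and classifier unchanged. Plot both sets of calls by date, marking profiles that fail the completeness rule as insufficient data.

Next, sum transcripts per million by KEGG pathway in each bin. See whether photosynthesis and carbon fixation decline relative to digestion, fatty acid degradation and autophagy. This only suggests feeding, because phototrophs use those catabolic pathways too.

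Keep the predicted shift if both databases show it and the pathways fit. Otherwise, call it unresolved and compare the bins' contigs and detected features. Confirmation would require ingestion measurements.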